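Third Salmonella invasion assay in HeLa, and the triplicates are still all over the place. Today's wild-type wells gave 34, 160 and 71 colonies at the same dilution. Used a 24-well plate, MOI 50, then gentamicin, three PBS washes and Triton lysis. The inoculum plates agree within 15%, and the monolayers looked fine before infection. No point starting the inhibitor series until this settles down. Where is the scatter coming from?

My best bet is uneven cell loss during washing, since infected HeLa cells detach easily. In order of likelihood, I would address these:

1. Washing strips the monolayer. Add warm PBS containing calcium and magnesium down the wall, and remove it by pipette, a few wells at a time. If cells still lift, use collagen-coated wells and MOI 10 to 20.
2. Lysis or mixing is incomplete. Give 1% Triton ten minutes, pipette each well ten times, and vortex every dilution, changing tips between steps.
3. Bacterial contact varies. Infect from one master mix, spin at 500 g for five minutes, and time each well identically.
4. Extracellular bacteria survive. Use 100 µg/mL gentamicin for an hour, in a larger volume than the inoculum to cover the walls.

To separate these, run six wild-type wells, photograph them just before lysis, and plate the last wash plus two independent dilution series from each. Bare patches in low-count wells indicate cell loss, disagreement within a lysate indicates mixing, and substantial counts in the wash suggest extracellular survivors. If all three look fine, suspect contact or lysis.

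Start the inhibitors once wells agree within roughly 25%. If scatter persists, move to 12-well plates, where small patches of cell loss matter less.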